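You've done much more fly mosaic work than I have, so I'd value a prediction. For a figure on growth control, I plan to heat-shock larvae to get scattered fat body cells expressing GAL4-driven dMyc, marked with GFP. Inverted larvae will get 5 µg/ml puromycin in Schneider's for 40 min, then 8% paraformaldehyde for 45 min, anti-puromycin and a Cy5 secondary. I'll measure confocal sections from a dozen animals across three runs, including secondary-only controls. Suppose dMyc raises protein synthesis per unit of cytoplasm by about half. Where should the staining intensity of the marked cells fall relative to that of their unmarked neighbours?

Puromycin labels nascent chains, so mean cytoplasmic intensity in a confocal section should roughly track synthesis per unit of cytoplasm. The dMyc cells will be larger, but size alone won't raise that mean. Their neighbours share the same labelling, fixation and antibody exposure, which makes them a good reference.

Could simply driving GAL4 and GFP increase the labelling? For that to mimic your effect, the transgenes would have to add something like half again to the cell's entire translation. Fat body already makes a great deal of protein, and an extra transcript mostly competes for existing ribosomes, whereas dMyc builds more of them. I'd expect any marker contribution to be small, and GFP is spectrally well separated from Cy5.

I'd measure cytoplasm in the same optical plane, avoiding nuclei and lipid droplets, subtract the secondary-only background, and average the clone-to-neighbour ratios for each animal. The marked cells should come out clearly brighter, at roughly 1.5 times the intensity of their unmarked neighbours.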